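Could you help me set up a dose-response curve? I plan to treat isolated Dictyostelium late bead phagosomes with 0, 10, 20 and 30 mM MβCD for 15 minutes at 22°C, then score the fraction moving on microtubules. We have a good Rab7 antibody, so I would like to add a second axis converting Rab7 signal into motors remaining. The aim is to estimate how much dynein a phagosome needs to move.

Measure dynein itself before drawing that second axis. Expect fewer moving phagosomes as the dose rises, but neither that decline nor falling Rab7 shows that motors have left. On mouse macrophage phagosomes, MβCD removes roughly half the Rab7 while dynein stays attached and spreads out. Your species may behave differently, and labs do not all get the same result, so test it.

Split the material at every dose three ways. Use one portion for motility, blot equal phagosome counts from the second for dynein and Rab7, and image both proteins on single phagosomes from the third. Divide each protein's signal by its own zero-dose value, repeat with independent preparations, and confirm that blots and images agree. Avoid dynein/Rab7, which rises whenever Rab7 alone falls.

Treat dynein-coated beads alongside. Unchanged speed and motile fraction show that basic motor movement is spared, though they say nothing about membrane adaptors.

If dynein declines with Rab7, consider motor loss a possible cause. If it holds steady, drop the motor-requirement estimate, plot motility against dose with dynein per phagosome beneath, and investigate clustering and activity.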